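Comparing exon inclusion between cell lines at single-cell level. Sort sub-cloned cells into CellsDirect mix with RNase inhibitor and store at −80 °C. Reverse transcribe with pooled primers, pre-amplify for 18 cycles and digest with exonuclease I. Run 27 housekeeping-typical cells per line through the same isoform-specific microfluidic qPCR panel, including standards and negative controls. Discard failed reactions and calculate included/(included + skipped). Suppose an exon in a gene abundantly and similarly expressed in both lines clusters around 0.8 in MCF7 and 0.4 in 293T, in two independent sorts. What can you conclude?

The exon is included more often in MCF7 than in 293T. Roughly 80% of the gene's measured transcripts carry it in a typical MCF7 cell, against roughly 40% in a typical 293T cell. Because individual cells cluster around those values, the difference runs through the sampled populations, with each cell making both isoforms in a proportion characteristic of its line.

Could the workflow favour one isoform enough to produce this? A small difference in amplification efficiency does compound over 18 cycles, and reverse transcription need not copy both forms equally. However, both lines go through the same lysis, primers, cycling and panel, so any such preference multiplies the included-to-skipped ratio by about the same factor in each. That ratio is 4 in MCF7 and about 0.67 in 293T, a sixfold difference that a shared factor leaves intact. If the included form were over-recovered twofold, for example, the true fractions would be about 0.67 and 0.25, with MCF7 still well ahead. To create the gap, the bias would have to differ about sixfold between the lines for the same two target sequences, and nothing here suggests that.

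Discarding failed reactions would matter if transcripts were so scarce that one isoform often dropped out, particularly if this happened more in one line. Here the gene is abundant and similarly expressed, and even the minor isoform makes up about a fifth of the signal. Dropout would also scatter cells towards 0 and 1, whereas these cluster at intermediate values. The standards and negative controls cover assay response and contamination, and agreement between two independent sorts of this size makes a sampling accident or one bad run very unlikely.

Report a reproducible difference in splicing between the lines, with inclusion about 0.4 higher in MCF7.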